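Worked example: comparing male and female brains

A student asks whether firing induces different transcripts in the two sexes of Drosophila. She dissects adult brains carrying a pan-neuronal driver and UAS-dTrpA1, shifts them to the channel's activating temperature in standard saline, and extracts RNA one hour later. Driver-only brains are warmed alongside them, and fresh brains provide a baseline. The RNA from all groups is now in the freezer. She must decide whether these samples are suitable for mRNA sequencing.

The usual practice is to collect activity-induced mRNA at one hour, and its flaw is that the interval does not suit every stimulus. Dissected fly brains in high KCl respond late, yielding mainly stress transcripts at 60 minutes, and should be collected at about 90. The stimulus must therefore be identified before the timing is accepted.

Here, the neurons were fired by a heat-gated channel in standard saline. Thermogenetic stimulation produces clear induction within an hour, even in isolated brains. The delay associated with potassium is absent, and the student has no reason to repeat the collection with a longer incubation.

She should proceed with routine checks. She first confirms RNA integrity, then measures hr38 by qPCR to see that its cycle shift, equal to log2(fold change), exceeds the variation among replicates. She then sequences the samples and compares each sex with its warmed driver-only controls, which account for both heat and time in saline. Any candidate difference between the sexes should finally be confirmed with a second way of evoking activity.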